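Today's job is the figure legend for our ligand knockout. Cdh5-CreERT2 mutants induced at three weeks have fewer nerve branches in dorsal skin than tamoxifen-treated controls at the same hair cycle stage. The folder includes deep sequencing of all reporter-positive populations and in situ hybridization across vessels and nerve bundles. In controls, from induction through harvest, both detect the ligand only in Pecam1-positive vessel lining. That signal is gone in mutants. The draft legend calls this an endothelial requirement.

I would question that wording if perineurial cells expressed the gene. These nerve sheath cells make VE-cadherin and recombine with this driver, and gene loss there can alter branching, so a shared gene would call for a driver that separates sheath from vessel.

Our expression data cover the nerve bundles and every labeled population, however, and only endothelium makes the ligand. Recombination elsewhere removes nothing those cells were using. I will keep the endothelial attribution, report branching per mouse, and put the in situ panel beside the graph.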